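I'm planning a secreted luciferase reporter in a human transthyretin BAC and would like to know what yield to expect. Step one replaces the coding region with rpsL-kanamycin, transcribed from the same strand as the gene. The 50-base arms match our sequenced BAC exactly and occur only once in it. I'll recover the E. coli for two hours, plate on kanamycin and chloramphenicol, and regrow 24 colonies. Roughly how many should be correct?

Mistargeting through poor arms would be the common concern, but yours are exact and unique.

Your estimate also depends on the direction of an insert that is only passing through. General efficiency figures assume that a correctly made molecule will then be maintained. When one arrangement of a temporary part prevents that, the figures can promise plenty of clones where there are none to be had.

You have chosen such an arrangement. At transthyretin, a cassette running with the gene yields no stable intermediate, despite having its own promoter, so plan on none of the 24 being usable. The cause hasn't been established.

Turn the cassette to face against the gene, which does give stable clones there. In your two primers, leave the arms where they are and trade the 24-base cassette-binding ends. I can't give you a success rate for that design, because the evidence is too thin, so prescreen a 96-well plate by PCR at both junctions. Check positives by digestion on a pulsed-field gel, retransform, and confirm that the digest and streptomycin sensitivity persist before bringing in luciferase in the gene's direction.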